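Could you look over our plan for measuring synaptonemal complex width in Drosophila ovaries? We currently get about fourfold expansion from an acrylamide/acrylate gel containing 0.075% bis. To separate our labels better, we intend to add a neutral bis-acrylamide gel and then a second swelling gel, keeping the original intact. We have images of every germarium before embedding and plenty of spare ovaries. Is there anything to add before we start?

Yes, add a radical quench after the first gel and after the neutral one. Both retain tethered vinyl groups, so casting directly can join networks that should move independently. To consume those groups, use monomer-free water containing 0.2% each of ammonium persulfate and TEMED, shaking gently at 37 °C for 2.5 hours. Wash in water for 30 minutes at that temperature and 30 at room temperature, or leftover initiator may set your next solution early. Some protocols succeed without quenching, so use your spare ovaries to check whether it improves expansion and uniformity.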